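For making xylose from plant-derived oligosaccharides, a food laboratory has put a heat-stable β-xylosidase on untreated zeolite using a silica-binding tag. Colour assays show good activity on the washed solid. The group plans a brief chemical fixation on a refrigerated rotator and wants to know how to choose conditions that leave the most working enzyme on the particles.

Crosslink strongly, starting at 10% glutaraldehyde. For 5 mg of zeolite carrying about 20 µg of enzyme, combine 40 µL of 25% stock with 60 µL of 50 mM phosphate, pH 6. Rotate for 1.5 hours at 4 °C and wash.

The reason follows from an activity balance:

Retained activity = starting activity − released activity − activity lost to damage or restricted diffusion.

Choosing a gentle 0.5% assumes that the last term dominates. However, the tag can let go, and zeolite has no amines for covalent attachment. Only a mesh of linked proteins prevents release, and dilute reagent builds too little of it during a short, cold incubation. Release can then cost around half the activity.

Ordinary washing hides this term because the tag withstands it. Reveal it with three five-minute rounds of 1 M betaine, pH 6, at room temperature, including an uncrosslinked control. Assay the input, eluates and solid to complete the balance.

Experience covers only a few glycosidases. If material permits, titrate from 0.5% to 10% and keep the lowest dose giving inactive eluates and active particles.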